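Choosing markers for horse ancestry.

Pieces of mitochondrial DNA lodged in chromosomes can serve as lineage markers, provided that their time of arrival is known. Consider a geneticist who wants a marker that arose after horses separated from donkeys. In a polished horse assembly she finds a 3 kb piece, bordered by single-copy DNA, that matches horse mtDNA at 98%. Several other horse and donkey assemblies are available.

Her first task is to measure that identity again in independent assemblies. Assembly software can apparently write mitochondrial bases over an old, properly located insertion, lifting about 90% identity to 98% and shrinking its apparent age fivefold. The mechanism remains inferred, and many high values are real.

She therefore retrieves each copy by its flanks and aligns all of them to one doubled mitogenome. Matching identities, with empty sites in donkeys, support a recent origin. A copy several points above the rest must be rebuilt from flank-anchored long reads or amplicons before it is dated.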